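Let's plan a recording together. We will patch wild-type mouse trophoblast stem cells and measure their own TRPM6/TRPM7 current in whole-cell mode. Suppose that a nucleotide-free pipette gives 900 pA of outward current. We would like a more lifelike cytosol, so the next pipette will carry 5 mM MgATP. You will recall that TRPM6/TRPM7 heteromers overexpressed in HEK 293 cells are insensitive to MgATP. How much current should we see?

Most people would borrow the HEK result and say 900 pA. Expect nearer 270. Native TRPM6 protects only partly, moving the IC50 from 1.5 to about 3.2 mM. Why the HEK channels escape entirely is unsettled. Assuming full block at saturation, the fraction left is 1 / (1 + ([MgATP]/3.2)^1.8), with MgATP in mM, so about 30% here. That curve belongs to a Cs-glutamate solution with 2.7 mM EDTA. In that solution, alternate a few cells between 0 and 5 mM calculated MgATP. If you land far from 30%, titrate and fit your own curve.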